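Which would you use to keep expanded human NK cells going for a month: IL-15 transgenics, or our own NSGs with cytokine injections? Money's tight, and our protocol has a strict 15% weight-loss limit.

I'd use the IL-15 transgenics, preferably NOG-IL-15. They supply steady human IL-15, generally support NK cells for a month, and spare you the repeated injections and cytokine peaks that can eat into a 15% weight limit. A month of cytokine can also cancel much of the saving on your own NSGs.

1. For transgenics, wash the cells and culture them without cytokines for the final two to four days. Highly activated cells can cause weight loss within 48 hours, severe with some donors. Resting can prevent this, apparently without costing engraftment or antibody-dependent killing.
2. Check for T cells and deplete CD3 if they exceed about 1%, since graft-versus-host disease is a major weight-loss risk later.
3. Skip irradiation at first, since it worsens early weight loss. Add 0.9 Gy only if engraftment is poor.
4. Give five to ten million fresh NK cells intravenously per mouse.
5. Pilot three or four mice per donor, as resting may not always suffice. Count human CD45-positive, CD56-positive cells in blood weekly and in spleen and marrow at the end.
6. Weigh before transfer and daily afterward, adding wet food at about 8% loss.

Your own NSGs make more sense if you already have cheap cytokine or only need a couple of weeks. In that case, start with 1 to 2 micrograms of human IL-15 intraperitoneally three times a week, and expect numbers to fall when dosing stops. Avoid high-dose IL-2, which is harder on the mice.

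Before ordering, ask whether the NCI's preclinical biologics repository can supply IL-15. For recurring studies, breeding transgenics may be cheapest, if the supplier's terms allow it.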